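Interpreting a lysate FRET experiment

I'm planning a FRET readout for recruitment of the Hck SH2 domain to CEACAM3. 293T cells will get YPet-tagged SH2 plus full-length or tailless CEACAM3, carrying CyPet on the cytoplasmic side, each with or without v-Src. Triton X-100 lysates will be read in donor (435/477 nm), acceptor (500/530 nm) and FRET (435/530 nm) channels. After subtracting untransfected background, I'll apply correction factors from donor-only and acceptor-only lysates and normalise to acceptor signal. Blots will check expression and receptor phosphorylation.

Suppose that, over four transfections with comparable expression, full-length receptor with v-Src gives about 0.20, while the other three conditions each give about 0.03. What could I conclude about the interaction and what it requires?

Let's start with what else changes between our wells. Adding v-Src can alter expression, and removing the tail can alter receptor abundance. Because we divide by acceptor signal, more donor could raise the index, and any undercorrected donor bleed-through would grow with it instead of cancelling. But we need to explain a roughly sevenfold difference. With comparable expression, correction factors measured in the same buffer at the same settings should leave similar residuals everywhere. They might explain the 0.03, but hardly an extra 0.17 in one condition. The tailless sample with v-Src also covers general effects of the kinase on the lysate.

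Next, we should ask whether tailless receptor is a fair comparison, since truncation moves CyPet relative to the membrane, and CyPet and YPet have some affinity for each other. Here full-length receptor without v-Src helps us, because it has the same tags and construct yet stays at baseline. Detergent also largely removes chance encounters in a crowded membrane. Tag affinity may stabilise a complex once it forms and so enlarge the signal, but it would not generate this dependence on both tail and kinase.

Finally, our lysate contains v-Src and many other phosphorylated proteins, so something could bridge the two partners. Direct binding is the simpler explanation, given an SH2 domain, a phosphorylated ITAM-like tail and the short range of FRET, but these samples cannot formally separate the two.

We can conclude that Hck SH2 associates closely with CEACAM3 in lysates, and that this requires the cytoplasmic tail and, in this system, v-Src. If the blots show the expected receptor phosphorylation, phosphotyrosine-dependent SH2 binding is the well-supported reading. The 0.20 is a relative index and gives neither occupancy nor affinity. Tail tyrosine-to-phenylalanine mutants and an SH2 pocket arginine mutant would pin down the residues, while purified components would establish directness.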